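A biochemist would naturally assume that protecting an unstable protein makes its partners easier to find. With HMG CoA reductase, a proteasome inhibitor does preserve the protein, but can weaken its association with one partner. The reason is unsettled. Treating every sample alike is no defence, because the stimulated binding is itself what suffers.

Microscopists meet a related difficulty when labelling cargo secreted by endothelial cells. The antibody traps cargo at its exit sites. Alone it has little effect on fusion between granules, and neither does an actin-disrupting drug, but together they increase it severalfold. In each case, the tool changes how cells answer the treatment.

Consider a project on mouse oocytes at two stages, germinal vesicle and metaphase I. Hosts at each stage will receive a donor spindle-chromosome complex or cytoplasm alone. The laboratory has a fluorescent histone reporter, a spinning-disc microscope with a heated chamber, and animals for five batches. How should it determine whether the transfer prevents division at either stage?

Filming is attractive, but it would put a tool to work on living cells together with the treatment. Imaging corresponds to the antibody and transfer to the actin drug, so their combination could produce a failure that is charged to transfer alone. Analogy cannot say which stage is vulnerable. Limited evidence points to germinal-vesicle hosts, while metaphase I hosts divide well. Light damage to the additional labelled chromatin is one untested explanation.

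Identically filmed shams are therefore insufficient, and division must also be scored without imaging. At each stage, divide transfers and shams into imaged and unimaged groups, matching injection, fusion, medium and timing. Count polar bodies at one endpoint, and prepare chromosome spreads, since extrusion can occur without segregation. Subtract the transfer proportion dividing from the sham proportion under each condition. The unimaged deficit estimates the effect of transfer, and any further deficit in the imaged pair estimates the part that depends on observation.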